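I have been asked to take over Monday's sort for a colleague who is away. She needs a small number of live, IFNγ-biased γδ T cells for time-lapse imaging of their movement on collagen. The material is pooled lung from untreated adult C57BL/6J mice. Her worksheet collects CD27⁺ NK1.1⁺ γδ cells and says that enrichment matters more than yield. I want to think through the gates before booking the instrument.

The question with an NK1.1 gate is whether it points to the intended subset in these animals. It misleads in FVB/n, where the marker is higher on CD27⁻, IL-17-biased cells, especially the Vγ6⁺ cells that are so common in lung. With that strain I would collect on CD27 and ignore NK1.1. With an untested background I would want a pilot first.

Her mice are C57BL/6J. Here NK1.1 is higher on CD27⁺, IFNγ-biased cells, so her two markers agree and the worksheet can stand. My plan for Monday is as follows.

1. I will confirm how many cells the imaging chambers take and pool accordingly. A lung gives something like 5,000 sorted γδ cells, and her gate will hold only a small part of those.
2. I will stain the suspension with a viability dye and antibodies to CD45, CD3, TCRδ, CD27 and NK1.1, and prepare compensation controls.
3. I will exclude debris, doublets and dead cells, then select CD45⁺ CD3⁺ TCRδ⁺ events.
4. I will position the CD27 and NK1.1 boundaries with their fluorescence-minus-one tubes.
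5. I will sort the double-positive cells into cold medium, saving CD27⁻ cells separately in case she wants an IL-17-biased comparison.
6. I will rerun a little of the product to see that it falls inside the gates. If cells can be spared, I will do the routine functional check, staining for IFNγ and IL-17A after three hours in PMA, ionomycin and brefeldin A.

Her gate will leave behind some IFNγ-capable cells that lack NK1.1, but she needs few cells and has already accepted a lower yield. I will label the tube as enriched, since surface staining cannot promise what each cell will make. Nothing here calls for a redesigned panel, so I am booking the sorter and running it as written.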